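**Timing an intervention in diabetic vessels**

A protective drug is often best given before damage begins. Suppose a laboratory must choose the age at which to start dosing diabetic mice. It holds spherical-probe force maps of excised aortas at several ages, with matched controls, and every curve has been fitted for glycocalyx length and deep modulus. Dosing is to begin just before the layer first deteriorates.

Most people would first plot median length against age. However, bare sites contribute artificial short lengths, and the median can disguise or misdate their spread. Coverage can decline before true length changes.

Instead, apply a two-component Gaussian mixture to the logarithms of length and deep modulus, treating the long, soft class as covered. Plot each animal's covered fraction and covered-only geometric mean length separately, and start dosing before either departs from controls. Since evidence for this method is sparse, first confirm that the classes separate clearly and occupy contiguous patches.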